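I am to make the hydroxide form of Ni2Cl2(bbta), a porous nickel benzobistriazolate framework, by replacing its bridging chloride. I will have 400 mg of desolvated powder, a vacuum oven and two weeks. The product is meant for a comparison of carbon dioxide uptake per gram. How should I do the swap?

I want to change one part of a structure and preserve the rest, and my instinct is to use the most forceful reagent. But useful yield often peaks at moderate force, beyond which damage outruns conversion. Lung organoids pushed hardest toward their gas-exchanging cell type show strong markers, yet can be hard to recover as live cells, for unknown reasons.

Chloride loss would be my flattering marker. If strong base also made nickel hydroxide, I would weigh it as framework and understate uptake.

For nickel this is only a suspicion. In Co2Cl2(bbta), KOH can produce significant Co(OH)2, probably by removing metal from the linker, although labs' results are mixed. The answer there is three 24-hour, room-temperature soaks in fresh 1 M aqueous ammonia, at 1 mL per mg.

Ammonia can itself extract metals as ammine complexes, so I'll try just 30 mg, in 30 mL per soak. Before committing the rest, I'll check the liquid for nickel and the washed solid for residual chlorine, diffraction impurities, and carbon and nitrogen content.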